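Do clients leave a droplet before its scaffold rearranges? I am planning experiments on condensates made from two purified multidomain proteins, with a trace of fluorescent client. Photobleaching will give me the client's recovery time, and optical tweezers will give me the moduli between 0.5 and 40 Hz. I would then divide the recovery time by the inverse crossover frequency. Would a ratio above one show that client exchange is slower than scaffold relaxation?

Check the denominator first, because it could reverse your answer. Certain reconstituted condensates, including some with folded domains, relax on two timescales separated by a factor of five or more. Once the fast mode is more than about a quarter as viscous as the slow one, the inverse crossover is drawn toward the short time. That would inflate your ratio.

Fit the storage and loss data simultaneously to the real and imaginary parts of the Burgers model, with ω in radians per second:

G* = iωη₀/(1 + iωτ₀) + iωη₁/(1 + iωτ₁)

Try a single term too, and keep your crossover if that is sufficient. Otherwise, take the long time τ₁, which probably reflects scaffold contacts breaking and re-forming. Make sure that your sweep reaches 1/τ₁ and that the estimate survives removing the lowest point or two.

Test η₀ + η₁ against bead tracking. Disagreement with photobleaching alone is no reason to discard the fit, since recovery in some condensates hardly responds to a tenfold viscosity increase.

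Then divide recovery time by τ₁, propagate both uncertainties, and state the ratio for your bleach spot size.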